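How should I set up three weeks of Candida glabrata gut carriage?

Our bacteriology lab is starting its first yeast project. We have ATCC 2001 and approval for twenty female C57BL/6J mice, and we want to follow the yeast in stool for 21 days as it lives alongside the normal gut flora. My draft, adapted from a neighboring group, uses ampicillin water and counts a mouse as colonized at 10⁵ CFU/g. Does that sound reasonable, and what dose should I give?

Best answer: Drop the ampicillin, which disturbs the flora you want to study. Pilot several cages on chow and plain water, gavaging 10⁸ cells once, with saline controls housed separately. Carriage can last three weeks at about 10³ CFU/g of cecum, so your cutoff would reject a working model. Plate weighed stool undiluted throughout, and cecum on day 21. Proceed if most mice plateau and stay positive while controls stay negative. Be prepared for clearance, though. The evidence for persistence comes from one facility, and elsewhere similar doses can vanish within a week, for unknown reasons.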